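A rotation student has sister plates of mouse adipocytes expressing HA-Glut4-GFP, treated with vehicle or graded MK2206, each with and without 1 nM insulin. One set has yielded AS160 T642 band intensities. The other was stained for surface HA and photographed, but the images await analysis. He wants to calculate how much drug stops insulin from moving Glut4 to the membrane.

Each dose leaves some phosphorylation, P, and some translocation, T. Requiring P = 0 assumes that T vanishes only when P does. Yet T can vanish while P remains substantial, so that requirement overdoses.

We therefore need T directly. Background-corrected HA/GFP measures surface reporter per total reporter. Subtracting baselines isolates insulin's contribution, giving T = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).

Select the lowest dose meeting a preset tolerance, say T ≤ 0.05, and verify that resistant Akt2-W80A restores translocation there. Reports conflict, so plot T against P yourself.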